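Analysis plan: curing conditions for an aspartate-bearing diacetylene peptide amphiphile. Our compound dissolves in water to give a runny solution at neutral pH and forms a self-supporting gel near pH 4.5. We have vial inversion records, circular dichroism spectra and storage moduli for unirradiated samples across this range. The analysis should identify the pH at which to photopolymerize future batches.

We will select pH by measured polymerization. Neutralizing carboxylates can strengthen assembly yet reduce reaction, apparently because diacetylenes need a particular packing geometry, so gel strength and β-sheet signal will not decide the choice.

Starting with the pH 7 liquid, we will irradiate 5 mM samples at pH 5, 7 and 9 without added salt, recording spectra from 30 seconds to one hour. We will compare absorbance integrated over 400–700 nm at matched exposures and refine around the highest, even if that sample still flows. Evidence favoring neutrality is narrow, so our optimum may differ.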